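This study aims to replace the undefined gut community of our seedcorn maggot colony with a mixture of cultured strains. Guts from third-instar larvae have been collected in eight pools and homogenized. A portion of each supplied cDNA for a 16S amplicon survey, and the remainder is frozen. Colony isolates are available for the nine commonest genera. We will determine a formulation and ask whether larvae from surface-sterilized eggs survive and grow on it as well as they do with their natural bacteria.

**Basis of the formulation.** Proportions will come from a new DNA survey. Although cDNA is less affected by dead cells, rRNA per cell depends on taxon and growth state, whereas inocula are mixed by cell number. The existing profile could overstate the dominant genus or favour a different one. Strains that support larvae in DNA-based proportions can, in RNA-based proportions, be worse than no bacteria.

**Procedure.**

1. We will extract total DNA from each pool with a bead-beating soil kit and sequence V3–V4. Leading and rare taxa will be compared with the cDNA profiles at equal read depth.
2. Dominant genera will be matched to colony isolates. Each share will equal the member's mean DNA relative abundance divided by the sum for all chosen members. Members will be added if the leading share far exceeds its surveyed range.
3. The total dose will be set from plate counts of the natural feeding substrate.
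4. Strains will be grown separately, adjusted to equal viable density in nutrient-free buffer, and combined in volumes proportional to their shares.
5. Dishes of sterilized eggs will receive the mixture, the natural community, or sterile buffer. Survival and weight will be compared with the dish as the replicate. Hatch will not establish success, because it can be normal under a harmful mixture.
6. Survivors' guts will be cultured to check composition, since the host may not correct poor starting ratios.

**Interpretation.** The target is survival and weight close to those with the natural community. Survival below the germ-free control will indicate harm rather than missing benefits. If performance is poor, we will reduce the dominant member before substituting strains.

**Limits.** DNA carries copy-number and dead-cell biases. Evidence on recipes is narrow and other laboratories' findings are mixed, so adoption depends on the outcome of step 5 in our colony.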